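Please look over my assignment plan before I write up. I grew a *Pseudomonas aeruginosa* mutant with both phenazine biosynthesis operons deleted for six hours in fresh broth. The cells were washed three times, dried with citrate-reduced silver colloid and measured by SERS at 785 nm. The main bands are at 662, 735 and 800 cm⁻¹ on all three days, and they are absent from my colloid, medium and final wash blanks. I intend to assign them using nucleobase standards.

The usual approach is to assign washed-cell spectra to nucleobases, and its flaw is that it can overlook pigment. Drying apparently releases cell contents, so pyocyanin may dominate late exponential cells of a producing strain, whatever the broth colour.

Your strain lacks both phenazine operons and cannot make pyocyanin, so that concern does not apply. Go ahead as planned. Measure guanine, adenine and uracil on the same colloid and compare the whole patterns. If they agree, report your three bands as guanine-, adenine- and uracil-related, respectively. You need no extra pigment time course.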